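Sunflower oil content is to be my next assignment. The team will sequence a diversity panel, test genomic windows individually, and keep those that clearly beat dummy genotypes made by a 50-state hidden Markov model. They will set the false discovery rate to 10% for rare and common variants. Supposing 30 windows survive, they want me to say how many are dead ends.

Three is tempting. But in simulated European-like human sequences, this procedure overshoots for both variant classes, whereas five sets of sequential regression knockoffs, dummies rebuilt from neighbouring variants, stay on target. I can't assume either result for sunflowers.

I'll simulate a few hundred traits, strong enough to yield selections, on a typical 200 kb of our genotypes. For each class, I'll average the fraction of selections lacking causal variants, counting empty runs as zero. If both meet 10%, I'll say three. Otherwise, I'll report the simulated rate, or try sequential knockoffs on thinned variants and recheck.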